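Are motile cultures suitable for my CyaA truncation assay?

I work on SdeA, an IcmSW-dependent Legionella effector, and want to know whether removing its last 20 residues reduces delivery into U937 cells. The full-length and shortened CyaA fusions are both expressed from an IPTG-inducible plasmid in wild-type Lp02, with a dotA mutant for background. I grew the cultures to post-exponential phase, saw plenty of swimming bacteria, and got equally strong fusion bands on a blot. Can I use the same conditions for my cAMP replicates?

Yes, keep those conditions.

A post-exponential harvest causes trouble when you compare wild type with ΔicmS. That mutant degrades the coupling protein DotL on entering stationary phase, which lowers export even of effectors that need no adaptor. Such a comparison calls for early induction and a late exponential harvest.

Your two fusions, however, are in the same wild-type strain. IcmS is present to protect DotL in both cultures, so both proteins meet the same working apparatus. SdeA's own need for the adaptors does not change that, and the dotA strain only supplies the baseline.

Grow the cultures to the same motile stage, inducing as before. Wash the bacteria, spin equal numbers onto differentiated U937 cells, and read cAMP an hour later. Then calculate (shortened fusion cAMP − background) / (full-length fusion cAMP − background).

Repeat with independent cultures, and keep blotting each time, since a truncation can affect protein stability. With comparable fusion levels, a ratio consistently well below one means that the deletion impairs delivery.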